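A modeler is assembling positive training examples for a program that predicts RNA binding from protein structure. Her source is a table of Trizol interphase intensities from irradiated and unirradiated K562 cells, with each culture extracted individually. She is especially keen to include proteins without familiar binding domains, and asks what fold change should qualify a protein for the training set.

Write irradiated intensity as CL = B + F₁ and control intensity as nCL = F₀, where B is bound protein and F is free. Their difference is B + (F₁ − F₀). Crosslinked complexes increase free protein recovery, so F₁ exceeds F₀ even for nonbinders. No cutoff isolates B, and her program could learn carryover.

Mixing equal amounts of isotope-labeled irradiated and control cells before extraction makes F₁ = F₀. Then B = CL − nCL, and bound/free = (CL − nCL)/(2 × nCL). She should shortlist from pooled data, labeling proteins positive only when RNase strengthens their normal-mass immunoblot band.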